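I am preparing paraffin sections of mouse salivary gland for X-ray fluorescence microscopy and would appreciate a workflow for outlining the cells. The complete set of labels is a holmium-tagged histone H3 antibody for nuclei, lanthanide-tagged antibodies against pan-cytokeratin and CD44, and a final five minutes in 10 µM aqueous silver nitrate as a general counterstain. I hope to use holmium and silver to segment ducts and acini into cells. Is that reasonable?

Yes, you can use the silver as planned. The situation to avoid is silver nitrate following an iridium DNA intercalator, when the stains can form mixed flakes that put false signal into both the nuclear and outline images. Your nuclei are labeled through an antibody, and there is no iridium on the section, so that incompatibility gives you no reason to change course.

I would work through it in this order:

1. Complete the antibody incubation and wash twice in Tris-buffered saline.
2. Rinse in doubly distilled water. This is ordinary practice before silver nitrate, which precipitates with chloride from saline buffers.
3. Apply the 10 µM silver nitrate for five minutes, rinse briefly in water, and dry overnight at room temperature.
4. Scan a small field containing ducts and acini, and choose a dwell time that gives clear nuclei. Then collect your regions and fit the spectra to obtain elemental maps.
5. Put the holmium and silver maps on a common scale using (intensity − low)/(high − low). Take low and high from each map's 0.5th and 99.5th percentiles, and clip the output to between zero and one.
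6. Supply holmium as the nuclear input and silver as the cell body input to your segmentation program. Where tightly packed cells are hard to separate, use CD44 and pan-cytokeratin to help place the borders.
7. Review the masks over the images, correct obvious splits and merges, and extract marker intensities from the unscaled maps.

Give this panel the routine inspection you would give any new one. Holmium should form nuclear shapes inside silver-stained cells, and an overlay will reveal folds or debris. Calculate Pearson correlations between per-cell channel means, and look at the relevant fields if one surprises you. Once the masks follow the visible anatomy, carry on with your duct and acinar measurements.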